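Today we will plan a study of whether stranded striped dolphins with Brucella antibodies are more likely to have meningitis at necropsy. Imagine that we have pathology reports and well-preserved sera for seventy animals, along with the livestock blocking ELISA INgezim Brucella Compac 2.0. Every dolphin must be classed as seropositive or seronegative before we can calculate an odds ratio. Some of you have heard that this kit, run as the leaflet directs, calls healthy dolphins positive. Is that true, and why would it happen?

Yes, it is true. With the cut-off at 40%, about a quarter of zoo dolphins regarded as free of brucellosis come up positive at a serum dilution of 1:5, and about one in fifteen at 1:10. Those reactions vanish at 1:20, where striped dolphins with culture-confirmed infection still read positive.

As for why, remember that the assay scores anything that keeps the kit's antibody off the plate. Concentrated dolphin serum may contain nonspecific or cross-reactive material that does just that. Alternatively, some seemingly uninfected dolphins could have a little real Brucella antibody, though that is harder to believe of animals with clean records and no contact with the wild.

Now consider our odds ratio. If we follow the leaflet, we risk filing uninfected dolphins under seropositive, which could blur a real link with meningitis. The most important choice in this analysis is therefore made at the bench.

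Put 5 µL of each serum into 95 µL of diluent, giving 1:20 in the well. Run the assay with its controls and read the optical density, or OD, at 450 nm. Work out percent inhibition as 100 × [1 − (sample OD / negative control OD)], and classify each animal against the same 40% line. Do not dilute again for good measure, because at 1:40 an infected dolphin can slip through.

We have only a rough idea of what share of infections 1:20 catches, so our methods section will call the setting provisional. We should also remember that one negative result leaves room for an early infection.

Then we tabulate antibody status against meningitis for all seventy animals, and we calculate the odds ratio from the 1:20 classifications.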